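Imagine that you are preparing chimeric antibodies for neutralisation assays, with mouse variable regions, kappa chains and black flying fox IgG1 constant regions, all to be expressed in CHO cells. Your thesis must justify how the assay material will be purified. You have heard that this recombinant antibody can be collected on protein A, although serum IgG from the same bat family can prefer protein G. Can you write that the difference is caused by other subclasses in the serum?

You can offer that only as a possibility. Serum might contain subclasses that favour protein G, but IgG1 might equally have that preference itself and still bind protein A well enough to come out clean. Notice that a clean eluate fits both stories, because it tells you nothing about how much antibody ran through.

Here is what you can write firmly. In your format, this IgG1 purifies on either resin, with similar gel and size-exclusion profiles, and the protein A preparation binds antigen at least as well in ELISA. Anyone who followed serum results alone would dismiss a perfectly usable column. You may add that retention of most of human IgG1's contact residues probably accounts for binding to both, provided that the word "probably" survives your editing.

At the bench, load clarified supernatant, wash at pH 7.4, elute at a measured pH of 3.0, and save the flow-through. Confirm intact IgG before setting assay doses. So use protein A, justify it by the quality of the product, and give both explanations for the serum preference in your discussion.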